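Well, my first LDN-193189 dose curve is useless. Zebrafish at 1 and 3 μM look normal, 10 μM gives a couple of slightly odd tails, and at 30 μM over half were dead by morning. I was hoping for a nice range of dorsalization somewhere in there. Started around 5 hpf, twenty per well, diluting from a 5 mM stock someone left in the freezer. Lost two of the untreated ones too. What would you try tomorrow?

I'd repeat it with fresh compound, an earlier start and doses between 3 and 20 μM. The odd tails at 10 μM may be mild dorsalization, particularly if ventral fin is missing.

There are three likely problems, in this order:

1. You started late. BMP is already patterning the embryo at 5 hpf and the drug takes time to accumulate, while later inhibition mostly affects the tail. Start by 2 hpf.

2. Too little is getting in. Buffer the E3 to about pH 7.4 with HEPES, keep DMSO at 0.5% throughout, and try dechorionated embryos in agarose-coated wells. Allow about 3 mL per twenty embryos.

3. The stock is off. LDN-193189 can precipitate, and the free base and salts differ in solubility. Make it fresh if you have powder. Otherwise, check the label for solvent, warm it to 37°C, vortex, and look for crystals in both the tube and the wells.

Tomorrow, run 0, 3, 6, 10, 15 and 20 μM on intact embryos from 2 hpf. From the same batch, add one well at 10 μM from 5 hpf, and dechorionated wells at 0, 3 and 10 μM from 2 hpf. If you have new stock, include the old one at 10 μM too. Those comparisons separate timing, access and stock in one go.

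Look at bud stage, around 10 to 11 hpf, when dorsalized embryos are distinctly elongated. Severely dorsalized embryos often burst overnight, so your 30 μM deaths could have been a real BMP effect, whereas arrest or opacity without elongation suggests toxicity. Score the survivors as C1 to C5 the next morning, recording deaths separately.

Losing two of twenty controls isn't alarming. Just select fertilized, evenly cleaving eggs before dosing.

If fresh drug given early still jumps from normal to dead, switch to DMH1 and try 0.1 to 10 μM. It's more selective and a good bet for a graded series.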